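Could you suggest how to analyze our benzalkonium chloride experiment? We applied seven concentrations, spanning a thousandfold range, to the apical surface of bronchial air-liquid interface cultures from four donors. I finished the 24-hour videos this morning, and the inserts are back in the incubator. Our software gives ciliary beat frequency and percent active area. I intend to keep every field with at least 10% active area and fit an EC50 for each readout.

Your series takes a membrane-disrupting compound high enough that it may kill. Largely dead tissue can still register substantial area and frequency. Both come from the same pixel fluctuations, so area cannot vouch for frequency.

Measure lactate dehydrogenase (LDH) release, resistance and resazurin viability on those inserts today. Where viability is below 50% of vehicle and high LDH or barrier collapse agrees, report cytotoxicity and omit the insert from both fits. That cutoff is unvalidated, so check it against histology. In survivors, keep low areas, and fit frequency only for visible beating above noise.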